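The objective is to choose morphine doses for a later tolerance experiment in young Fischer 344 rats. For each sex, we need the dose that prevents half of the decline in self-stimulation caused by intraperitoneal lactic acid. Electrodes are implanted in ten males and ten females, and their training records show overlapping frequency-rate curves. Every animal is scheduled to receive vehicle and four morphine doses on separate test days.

Fischer 344 females can lose as much maximal response rate at 1.8% acid as males do at 5.4%. One shared concentration could therefore distort the morphine estimates. Because other laboratories report mixed results, we will first check ascending concentrations in each sex at 1 ml/kg, choosing a pair that lowers maximal rate partially and comparably. We exclude 5.4% for females, as sparse evidence indicates near-total suppression that may remain unresolved two weeks later. Retesting requires a return to original baseline. Each sex's half-effective dose will be fitted separately and reported with its acid concentration.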